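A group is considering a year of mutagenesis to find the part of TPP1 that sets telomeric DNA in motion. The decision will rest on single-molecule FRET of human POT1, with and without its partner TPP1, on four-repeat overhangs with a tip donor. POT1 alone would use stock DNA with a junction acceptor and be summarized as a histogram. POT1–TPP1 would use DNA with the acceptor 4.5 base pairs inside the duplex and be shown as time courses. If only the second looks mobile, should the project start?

Question 1. Would that contrast show that TPP1 causes the motion?

No. Human POT1 alone already fluctuates on a four-repeat overhang while staying bound, yet its pooled histogram shows a stable low peak. The label change adds a second bias, because moving the acceptor from the junction to 4.5 base pairs inside roughly doubles POT1's largest upward swings. The proposed contrast could therefore appear even if TPP1 contributed nothing, and the group would spend a year mapping a difference created by its own design.

Question 2. What measurements would support a decision?

Put both complexes on the inner-labeled DNA, where POT1 alone and POT1–TPP1 each give large swings. Wash out free protein, record at 100 ms per frame, and inspect a few hundred individual traces per condition. Accept events in which donor and acceptor intensities move in opposite directions. Measure the bound baseline for each complex, then compare swing heights above baseline, event frequency and the fraction of molecules that fluctuate.

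Confirm continued binding in both conditions. Record bare DNA, titrate with free protein present, using 1–50 nM for POT1, and challenge for 30 minutes with ten-fold excess competitor DNA. Fluctuations that are independent of concentration, together with a persistent bound signal, indicate a mobile complex. Otherwise, the events may be protein leaving and returning.

Question 3. How should the outcome guide the mutagenesis?

The aim must become finding what changes an existing motion, since TPP1 is not needed to start it. Any claim that the tip travels farther needs a dye swap or an anisotropy measurement, as dye orientation and surroundings might alter swing height. If matched traces show a reproducible effect of TPP1, screen mutants for that effect on the same inner-labeled DNA. If they show none, shelve the screen.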